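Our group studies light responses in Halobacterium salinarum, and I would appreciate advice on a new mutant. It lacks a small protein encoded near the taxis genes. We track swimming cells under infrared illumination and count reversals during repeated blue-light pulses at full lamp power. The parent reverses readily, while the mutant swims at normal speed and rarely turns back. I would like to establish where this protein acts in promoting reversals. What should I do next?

Turn the lamp down before concluding that it promotes them. Losing an inhibitor can also suppress switching under a strong stimulus. FrzE receiver mutants of Myxococcus behave this way, exceeding wild type at low stimulus and almost ceasing to reverse at high stimulus, apparently through over-signaling. Whether your archaeon does likewise needs testing.

Measure the parent, mutant and a cheA null from no blue light through the parent's plateau, adding extra intensities near half the plateau intensity. Keep pulse timing fixed. Count only clear exchanges of the leading end, divide by tracked time, and plot the rates without assuming saturation. A mutant curve that begins above the parent's and crosses below suggests a missing brake.

The key follow-up is to weaken signaling in the mutant while keeping full lamp power. Remove a dispensable amplifier if one is known, or partially lower CheA activity, and make the same change in the parent. Recovery of reversals favors excess signal, while a missing activator predicts no recovery. Finally, substitute an activated transducer allele for light, if available, to exclude photodamage.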